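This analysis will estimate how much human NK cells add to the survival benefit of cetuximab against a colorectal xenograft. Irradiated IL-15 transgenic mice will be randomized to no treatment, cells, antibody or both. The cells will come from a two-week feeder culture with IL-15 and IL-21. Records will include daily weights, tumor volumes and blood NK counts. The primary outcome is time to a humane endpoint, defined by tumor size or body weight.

Survival will reflect tumor control only if the transfer itself is tolerated. Cells taken directly from stimulation can cause severe weight loss within 48 hours, creating endpoints in both NK arms that censoring cannot repair. Cells will therefore be washed and kept in cytokine-free RPMI with 10% serum for their final two to four days, which appears to preserve engraftment and antibody-dependent killing. Because supporting evidence is sparse, each donor must first show stable weights and minimal plasma human IFN-γ in irradiated pilot mice. Survival comparisons will then include every randomized animal.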